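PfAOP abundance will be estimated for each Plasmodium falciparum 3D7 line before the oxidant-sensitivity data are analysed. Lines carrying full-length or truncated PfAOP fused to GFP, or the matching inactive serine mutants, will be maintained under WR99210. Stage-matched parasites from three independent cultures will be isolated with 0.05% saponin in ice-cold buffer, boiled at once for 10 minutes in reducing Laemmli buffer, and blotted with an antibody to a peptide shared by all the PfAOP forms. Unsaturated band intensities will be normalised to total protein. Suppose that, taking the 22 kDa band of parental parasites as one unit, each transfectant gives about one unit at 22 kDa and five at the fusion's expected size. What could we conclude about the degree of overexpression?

The straightforward reading is that each transfectant contains about six times the parental amount of PfAOP, made up of one unit of native protein and five of fusion. Both are detected through the same peptide in unsaturated bands, so their intensities can reasonably be compared.

Cleavage near the GFP junction could complicate this by releasing PfAOP that runs at about 22 kDa and is mistaken for native protein. Substantial cleavage would, however, raise that band above the parental level. Even a fifth of the fusion being cut would roughly double it, yet it stays at one unit. Native protein would have to fall by a matching amount in every line to conceal this, and cold isolation followed by immediate boiling leaves little time for proteolysis. Any fragment at 22 kDa would also still be counted in the total.

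The estimate therefore holds. We will report the fusions at roughly fivefold the native level and total PfAOP at roughly sixfold, with active and inactive constructs comparably expressed for the oxidant-sensitivity analysis.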